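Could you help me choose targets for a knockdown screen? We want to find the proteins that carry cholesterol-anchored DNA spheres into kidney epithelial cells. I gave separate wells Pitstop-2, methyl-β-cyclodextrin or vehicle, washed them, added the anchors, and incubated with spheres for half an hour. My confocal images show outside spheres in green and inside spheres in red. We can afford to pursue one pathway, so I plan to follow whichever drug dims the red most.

Red signal arises when spheres attach and then enter, and inhibitor pretreatment can reduce both steps, even with synthetic anchors. Expect green to dim too. Cyclodextrin may disturb cholesterol anchoring itself, sending your screen after the wrong proteins.

For each colour, divide background-subtracted signal per treated cell by the vehicle value. Shortlist pathways whose red ratio lies well below the green ratio, since similar ratios could reflect lost attachment alone. Evidence across cell types is thin, so before ordering reagents, confirm that treated cells internalise less than vehicle cells titrated to equal surface signal.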